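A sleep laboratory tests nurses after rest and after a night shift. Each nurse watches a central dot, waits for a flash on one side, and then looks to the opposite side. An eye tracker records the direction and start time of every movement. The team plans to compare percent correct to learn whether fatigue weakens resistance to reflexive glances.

**What would a hasty comparison get wrong?** It would blame reflexes for any decline, although averaged accuracy also reflects rule lapses and response timing.

**How should testing change?** Make dot offset the go signal, flash the cue 0–350 ms later, impose a deadline, and keep fast guesses.

**What should be compared?** Plot accuracy against cue-to-saccade time for each condition. Compare recovery to 75% correct and the below-chance dip, expected near 100 ms. Estimate lapses only from each plateau. Findings vary between laboratories, so check where your own curves dip and flatten.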